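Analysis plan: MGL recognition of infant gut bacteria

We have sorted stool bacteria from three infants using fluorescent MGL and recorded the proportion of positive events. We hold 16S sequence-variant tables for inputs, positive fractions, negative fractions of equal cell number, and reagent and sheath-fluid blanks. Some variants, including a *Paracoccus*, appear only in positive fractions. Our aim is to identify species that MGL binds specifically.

Candidates will advance by two routes, because an input filter alone would remove binders that become detectable only when sorted.

**Scored route.** Variants found in all inputs, exceeding 0.1% in at least two, will be ranked by mean f × p / u: the positive event proportion, times positive-fraction abundance, divided by input abundance. We will check that scores do not track input abundance.

**Unscored route.** Variants missing from inputs but consistently recovered in positive fractions will advance without a number, as they lack a measured denominator. Comparable levels in blanks or negative fractions will lower their priority. An environmental reputation, as with *Paracoccus*, will not, since even a stray cell may bind. This route's yield is poorly established, so culture will decide.

**Confirmation.** We will grow candidates from both routes, covering every species matching each chosen variant. Cytometry will include the sorting concentration, a titration, and unstained and detection-antibody-only controls. Both 100 mM GalNAc and 10 mM EGTA must reduce staining. Negative results will remain inconclusive because glycans vary with strain and growth.

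**Reporting.** Unscored binders will be labelled as detected only after sorting. Residence claims will await evidence such as targeted stool qPCR.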